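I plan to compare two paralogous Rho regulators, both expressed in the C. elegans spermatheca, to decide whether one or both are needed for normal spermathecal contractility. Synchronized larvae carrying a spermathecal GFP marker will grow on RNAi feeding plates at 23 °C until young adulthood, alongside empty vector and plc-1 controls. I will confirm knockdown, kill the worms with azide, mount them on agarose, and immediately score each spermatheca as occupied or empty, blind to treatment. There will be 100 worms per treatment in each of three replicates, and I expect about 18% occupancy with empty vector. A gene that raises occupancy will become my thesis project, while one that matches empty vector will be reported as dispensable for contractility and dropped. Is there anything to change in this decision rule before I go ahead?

I am using occupancy as a proxy for contractility, so I need to ask whether both halves of my rule follow from it. A weak spermatheca retains embryos, which makes an increase a sensible lead. Would a match to empty vector mean the gene is dispensable?

Failed RNAi is largely covered by confirming knockdown, although residual protein could suffice. Blinding handles scoring bias, and azide and mounting are shared across treatments. Sampling is reasonable too: counting one spermatheca per worm, the standard error is √(0.18 × 0.82 ÷ 300), about 2.2 percentage points before replicate variation, so I should see substantial trapping.

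But occupancy reflects how often oocytes enter as well as how long they stay. Feeding RNAi acts beyond the spermatheca, and a Rho regulator could also affect the sheath or germline. If entry halved while transit time doubled, occupancy would be unchanged despite a real defect. My plc-1 control would still work, since it only shows that I can detect severe trapping when oocytes arrive. Nothing in my design establishes equal ovulation rates. Excess contraction could also shorten transit or pinch embryos without raising occupancy.

Then there is the fact that these are paralogs expressed in the same tissue. If either can cover for the other, both single knockdowns could be efficient and look normal, and I would discard a pair that together controls contraction. Expression does not prove redundancy, but none of my controls excludes it.

So I will keep the screen and change the rule for dropping a gene. A reproducible shift in either direction earns follow-up, while a match is reported only as no detectable change in occupancy after single knockdown. Before dropping either gene, I will test the double knockdown, confirming both depletions against dose-matched singles, and film ovulations in live worms to measure entry frequency and transit time separately.

I expect the snapshot to catch a strong exit defect. I cannot tell whether either gene has a hidden role, but I am confident that normal occupancy alone would not establish that it is dispensable.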